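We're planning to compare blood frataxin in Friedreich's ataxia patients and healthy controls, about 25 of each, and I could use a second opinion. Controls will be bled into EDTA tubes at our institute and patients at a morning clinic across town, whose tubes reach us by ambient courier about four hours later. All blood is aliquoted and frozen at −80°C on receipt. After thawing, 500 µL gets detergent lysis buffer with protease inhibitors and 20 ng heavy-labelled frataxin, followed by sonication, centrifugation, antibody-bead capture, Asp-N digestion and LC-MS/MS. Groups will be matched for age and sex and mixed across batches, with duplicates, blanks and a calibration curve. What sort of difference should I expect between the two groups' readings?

I first look at what separates the groups besides disease, and that is four hours at ambient temperature for the patients' blood. The heavy standard goes in after thawing, so it cannot correct any earlier loss, and mixing batches would not cancel it. Such a loss would also point in the same direction as the expected disease effect.

How much could plausibly disappear, though? During transport, frataxin remains inside intact cells, largely in red cells, with the mature mitochondrial form in platelets and leukocytes. It is a compact, stable protein, sheltered there from plasma proteases, and the red-cell pool persists at body temperature in cells that cannot replace it. To mimic the disease, well over half would have to vanish in four hours, a half-life of roughly two to three hours. I would expect little loss, perhaps a few percent, and even 10% would only turn a true 30% of control into 27%. Holding a few split control samples for four hours would document this, but I would not redesign the study around it.

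I also wonder about cell content, since whole-blood frataxin depends on haematocrit and platelet and leukocyte counts. With age and sex matched, I would expect those differences to add modest scatter, far short of a severalfold shift. From thawing onwards, both groups receive the same treatment, and the protein standard should correct capture, digestion and ionisation losses alike.

I therefore expect patients to read clearly lower, at roughly 20 to 40% of the control mean, because the GAA expansion suppresses frataxin transcription. There should be little overlap, with the highest patient values tending to come from those with shorter expansions and later onset. About 25 per group should show this comfortably, and I would read it as real frataxin deficiency.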